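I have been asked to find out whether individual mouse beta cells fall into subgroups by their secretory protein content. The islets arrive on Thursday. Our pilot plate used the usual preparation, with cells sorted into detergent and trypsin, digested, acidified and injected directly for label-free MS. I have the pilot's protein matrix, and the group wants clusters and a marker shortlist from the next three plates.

I need to get DTT into the master mix before Thursday. Secretory proteins are often rich in disulfides, and our unreduced digest hides those peptides. Small proteins may have few others, so clustering could miss the very markers we want.

I can still omit alkylation, because the final acid suppresses reoxidation. Each cell will get 1 µL of fresh mix with 1 mM DTT, 100 mM TEAB at pH 8.5 and 0.01% DDM. I'll pair 3 ng/µL trypsin with 1.5 ng/µL Lys-C for more complete cutting. After two sealed hours at 50 °C, I'll add 3 µL of 0.5% TFA and chill. Fixed carbamidomethylation must be off, or the search will overlook what I recover.

I am hoping for several percent more proteins, but not every lab sees a benefit. My first plate will therefore carry 0, 0.5, 1 and 2 mM DTT, with size-matched cells, shuffled injections and no match-between-runs. I'll settle the recipe there and hold it constant for the clustering plates, so preparation differences cannot pose as subgroups.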